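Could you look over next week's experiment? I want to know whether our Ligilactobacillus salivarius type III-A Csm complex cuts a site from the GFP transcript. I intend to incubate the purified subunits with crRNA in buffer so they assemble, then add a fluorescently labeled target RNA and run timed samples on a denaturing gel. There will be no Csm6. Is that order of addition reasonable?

Yes, assemble the complex first. Giving Csm a head start can conceal its activity when it is expressed in a cell-free extract without Csm6 and judged by reporter repression. You are using purified components and looking at the RNA itself, and preassembly remains appropriate for such a direct cleavage assay.

Form the complex with its crRNA under RNase-free conditions, and make sure that the final reaction buffer supplies the divalent metal needed for cleavage. Set aside some untreated target as your zero-time sample. Start the reaction by adding labeled RNA, withdraw aliquots at increasing times, and stop each in loading buffer containing EDTA and formamide. Heat the samples and resolve them on the gel.

Run RNA alone, a complex carrying a nontargeting crRNA, and a catalytically dead complex alongside. For each lane, divide the product signal by the sum of product and intact signals to get the fraction cleaved. If discrete products accumulate with the targeting complex and not in those controls, conclude that your complex cuts the site.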